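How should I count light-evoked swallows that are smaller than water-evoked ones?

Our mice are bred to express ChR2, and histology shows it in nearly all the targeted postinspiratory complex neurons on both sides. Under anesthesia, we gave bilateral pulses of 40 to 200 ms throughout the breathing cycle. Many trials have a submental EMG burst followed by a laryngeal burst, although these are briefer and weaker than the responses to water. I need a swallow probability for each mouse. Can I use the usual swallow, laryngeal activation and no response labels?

A quick count that required a match in size to the water response would discard real swallows and put your probability too low. Light-evoked swallows can be about a third shorter, with roughly half the submental amplitude, so judge them by timing.

The usual labels are right for your animals. They fall short when ChR2 is sparse and unevenly distributed, as after a poor viral injection. Light can then drive both muscle groups in reversed order, with bursts that are confined to the pulse and stretch with it, and those events need their own category. You have expression in nearly all the target cells on both sides, so go ahead with ordinary scoring.

1. Rectify and smooth both channels in the same way. Measure each mouse's water swallows to establish its normal sequence. If a mouse failed to swallow water, check whether anesthesia was too deep.
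2. For each response on both channels, subtract the submental peak time from the laryngeal peak time. A swallow gives a positive value.
3. Check whether activity continues after your shortest pulses end. Regress burst duration on pulse duration, separately for each mouse and response pattern.
4. Call a response a swallow if the lag is positive and its pattern outlasts short pulses with a slope near zero. Call it laryngeal activation if it is mainly laryngeal and follows pulse length. Mark trials without evoked activity as no response. A little submental activity can accompany laryngeal activation, so flag doubtful trials.
5. Confirm that your peak order rule accepts the water swallows.
6. Divide the number of swallows by the number of pulses for each mouse, both overall and within respiratory phase bins. Swallows come most readily during inspiration and early postinspiration, so a mouse that received many pulses late in expiration can look less responsive than it is.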